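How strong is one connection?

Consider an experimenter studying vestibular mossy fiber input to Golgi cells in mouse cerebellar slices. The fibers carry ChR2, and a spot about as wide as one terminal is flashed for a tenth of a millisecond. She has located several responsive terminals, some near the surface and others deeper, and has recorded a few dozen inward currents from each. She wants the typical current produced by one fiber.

It is tempting to use the weakest effective flash. Yet release from an illuminated terminal need not be all-or-none. Barely effective light can yield delayed, erratically timed currents less than half the full size, perhaps because slow depolarization limits calcium entry. Discarding failures does not remove this bias.

Each terminal therefore needs its own recruitment curve. Beginning below threshold, deliver 80–100 flashes at each of several increasing energies, and detect events for at least 10 ms afterward. Graph success size, failure rate, latency and latency SD individually. The working energy is the lowest at which the first two have flattened and timing is precise, with latency around 1–2 ms and SD around 0.1–0.2 ms. The mean success there is the unitary amplitude.

Selectivity comes from the spot's small size. At the working energy, displace it 2 µm at a time and verify that responses disappear within about one diameter.

Not every laboratory finds small threshold responses, so check the curve in your preparation and compare its plateau with electrically evoked currents.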